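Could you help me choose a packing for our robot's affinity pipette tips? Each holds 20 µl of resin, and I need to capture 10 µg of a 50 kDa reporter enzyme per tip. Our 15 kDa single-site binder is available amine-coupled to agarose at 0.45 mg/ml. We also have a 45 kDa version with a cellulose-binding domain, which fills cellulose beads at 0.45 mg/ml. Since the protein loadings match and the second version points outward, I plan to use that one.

Try the agarose first. Your equal protein loadings contain very unequal numbers of binders, and the tip cannot take extra resin.

1. Convert to nmol/ml using 1,000 × mg/ml ÷ whole ligand kDa. The agarose carries 30, while the cellulose carries only 10.

2. Multiply by targets per binder. Provisional values of 0.5 for amine coupling and 0.75 for anchoring give 15 and 7.5 nmol/ml. Even flawless anchoring would reach only 10.

3. Multiply by 50 µg/nmol and 0.020 ml. The tips should saturate near 15 µg on agarose and 7.5 µg on cellulose.

4. Load to about 80%, giving 12 and 6 µg. Only the agarose accommodates your sample.

5. Overload one tip of each kind using the robot's actual cycle. Subtract enzyme in the spent sample and washes from the input, and assay the eluate.

That last step matters because the efficiencies are borrowed from another ligand, and brief pipetting may leave sites unfilled. If coupling has inactivated more than about three quarters of your binder, the cellulose could win.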